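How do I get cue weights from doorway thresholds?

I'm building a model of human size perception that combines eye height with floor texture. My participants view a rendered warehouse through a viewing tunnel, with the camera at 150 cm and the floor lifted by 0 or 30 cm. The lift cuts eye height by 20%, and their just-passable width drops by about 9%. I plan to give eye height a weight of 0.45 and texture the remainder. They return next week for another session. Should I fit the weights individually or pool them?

Fit them individually, but first measure how much you changed the eye height they experienced. Your 20% describes the rendering. Apparent eye level can lie far from the vanishing point and can follow a lifted floor, undoing perhaps a quarter to a half of the lift. Your model would credit that lost effect to texture.

Next week, repeat the thresholds, then show both warehouses from the same position with the opening fixed at 90 cm. Have participants place a thin horizontal line at their eye level six to ten times per scene, starting equally often high and low. Shuffle the scenes and include a blank screen to reveal general bias.

Take h from each scene's own doorway base to the mean line. Subjective eye height is H = h × simulated doorway distance / screen distance. For threshold A, calculate (ΔA/A₀)/(ΔH/H₀), where zero denotes the unlifted floor. One means full scaling.

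Report this beside the geometric version and both width-to-height ratios, with confidence intervals. Scaling to H is still a hypothesis, and attributing any shortfall to texture requires varying texture too.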